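How can a large difference escape careful measurement? In fruit flies, certain upper-brain regions are about 40% bigger in males. They cut across traditional anatomical compartments, so measuring those compartments blends them with tissue that hardly differs.

Trypanosome parasites fed carbon-13 acetate build it into fatty acids, yet their total fatty acids look unlabelled. The new molecules are probably swamped by a large stock, partly scavenged from serum. Both measurements lump a responsive minority with an indifferent majority.

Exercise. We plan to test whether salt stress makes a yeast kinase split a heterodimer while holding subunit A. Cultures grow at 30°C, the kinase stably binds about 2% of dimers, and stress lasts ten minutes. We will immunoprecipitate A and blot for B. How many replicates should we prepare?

Solution. The bound dimers correspond to the enlarged regions or fresh lipid, and the free dimers to everything surrounding them. If splitting is confined to the bound pool, losing B from half of it lowers our signal by only 1%. No practical number of blots will resolve that, and we might wrongly acquit the kinase.

Change the bait before counting replicates. Pull down the kinase with an antibody against the total protein, including an IgG control, and blot for kinase, A and B. Remodeling should lower B/A while A/kinase holds steady. Pilot this with milligrams of lysate, and choose the replicate number from the scatter in B/A.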